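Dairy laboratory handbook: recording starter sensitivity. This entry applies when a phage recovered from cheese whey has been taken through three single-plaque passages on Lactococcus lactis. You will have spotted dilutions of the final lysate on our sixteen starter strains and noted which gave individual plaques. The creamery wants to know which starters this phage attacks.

1. Record the results under the lysate's batch number. Two unrelated phages can survive three passages together, and their host lists then add up.
2. Sequence that batch, assemble it de novo and examine it by electron microscopy, because a second genome or particle type exposes a mixture.
3. Test plaques from each sensitive starter by genome-specific PCR, with uninfected lawn as a control, since plaques alone do not identify what grew.
4. Credit one phage only when these checks agree. Until then, write "purity not independently confirmed."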